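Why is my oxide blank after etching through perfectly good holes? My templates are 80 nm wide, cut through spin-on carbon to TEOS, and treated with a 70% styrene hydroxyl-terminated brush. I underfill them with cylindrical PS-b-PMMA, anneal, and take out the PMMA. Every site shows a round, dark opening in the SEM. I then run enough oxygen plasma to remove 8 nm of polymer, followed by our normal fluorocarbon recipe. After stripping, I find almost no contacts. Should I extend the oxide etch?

Sizing the oxygen step for the brush and then extending the oxide etch assumes that the cylinder reaches the floor. Yours may stop tens of nanometers short.

Your brush can turn carbon PS-wetting yet leave TEOS PMMA-wetting. With those walls, PMMA spreads across the floor separately from the cylinder, and the PS tethered to it fills the gap. This plug survives acetic acid and is hidden from above.

To check, anneal lamellar PS-b-PMMA, 1.25 periods thick, on brushed and bare pieces of both materials. With PS on top, islands signal PS wetting and holes signal PMMA wetting. Compare against bare oxide, which prefers PMMA, because hot anneals weaken the top surface's preference. PS-wetting carbon with PMMA-wetting TEOS points to a plug.

Its depth depends on your process, so measure it by cross-sectional TEM after PMMA removal. Divide that thickness by the in-hole rate of a directional oxygen etch, add overetch, and confirm that the mask can afford it. Then run your existing oxide recipe, strip, and measure the contacts.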